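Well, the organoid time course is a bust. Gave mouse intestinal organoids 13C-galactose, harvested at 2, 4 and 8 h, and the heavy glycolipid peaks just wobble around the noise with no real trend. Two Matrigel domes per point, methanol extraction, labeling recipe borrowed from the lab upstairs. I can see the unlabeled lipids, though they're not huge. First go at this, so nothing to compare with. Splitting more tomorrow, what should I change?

Most likely the pulse was too short and you had too little material. A few percent labeling of an already small peak disappears into noise.

Tomorrow, plate enough to pool six to eight domes per sample. Label for 24 and 48 h, refreshing daily and staggering the starts to harvest together, and include an unlabeled control. Remove the Matrigel with cold recovery solution and PBS washes, then extract, dry and redissolve in 50 µL.

Check whether the recipe cuts glucose too. That can weaken labeling in fibroblasts, probably by slowing synthesis, so start with regular Advanced DMEM/F12 (about 17.5 mM) and 2 mM heavy galactose. Organoids may differ, so compare one arm at 5 mM glucose.

Inject the 48 h samples first. With 13C6-galactose, look for M+12 as well as M+6, since the lipid's glucose can label too. If unlabeled peaks remain weak, pool more. If they're strong without label, test your tracer on an ordinary cell line.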